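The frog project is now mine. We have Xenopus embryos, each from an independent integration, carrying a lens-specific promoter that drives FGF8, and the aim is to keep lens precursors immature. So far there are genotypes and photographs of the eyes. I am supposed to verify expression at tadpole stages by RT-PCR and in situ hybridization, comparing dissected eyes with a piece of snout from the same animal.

What would make snout a valid negative? It contains olfactory epithelium, which shares a placodal origin with lens and responds to FGF. If the promoter flickers on there early, the cargo might preserve those cells, and a late wild-type map would never warn me.

Mouse Pdx1-FGF10 apparently works this way. Weak early lung expression persists, and about half of founders get malformed lungs. Every lobe needs sampling because only one may be affected. I have no such evidence for our construct, so I need to test it.

I will list the responsive placodal relatives, starting with olfactory, anterior pituitary and otic tissue, and probe early wild-type embryos for the promoter's own gene, developing long enough to see faint signal. From every transgenic I will keep each candidate, left and right separately where paired. Some animals will go to transgene-specific RT-PCR and the rest to serial sections for hybridization and co-staining. Nontransgenic siblings will be the negatives.

If one organ is repeatedly affected across integrations, I will suspect the construct. Lingering endogenous protein there would support maintenance of an early population.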